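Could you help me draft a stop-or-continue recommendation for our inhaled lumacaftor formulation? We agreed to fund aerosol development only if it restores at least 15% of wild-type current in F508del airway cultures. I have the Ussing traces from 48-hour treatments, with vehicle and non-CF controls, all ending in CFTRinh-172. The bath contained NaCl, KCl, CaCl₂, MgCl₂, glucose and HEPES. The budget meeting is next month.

Rerun the measurement before recommending anything. Your bath lacks phosphate, which can leave lumacaftor-rescued current at roughly a third of its value with phosphate. Wild-type current is spared, so a worthwhile formulation could miss your threshold.

Add 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ to each side, lowering KCl to keep potassium constant. Keep apical sodium, without which the benefit disappears. Record all three groups this way and judge the formulation on 100 × treated/wild-type inhibitor-sensitive current, showing vehicle alongside. Do not simply multiply the old numbers, since your cells' shortfall may differ.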